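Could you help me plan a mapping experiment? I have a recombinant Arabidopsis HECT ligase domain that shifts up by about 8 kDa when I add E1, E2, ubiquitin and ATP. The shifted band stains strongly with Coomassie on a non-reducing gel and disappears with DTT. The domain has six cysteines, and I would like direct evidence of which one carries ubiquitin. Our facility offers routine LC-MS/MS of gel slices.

Most people would first mutate each cysteine, assuming that a thioester cannot survive digestion. Mutants give only indirect evidence, however, and identification needs just some of the peptide to survive. With a band this strong, ordinary in-gel digestion can work, even after boiling.

1. Prepare standards by charging an E2 and its active-site serine mutant with E1, ubiquitin and magnesium ATP for 30 minutes at 37 °C, pH 7.5. Evidence for survival is narrow, so process these beside your ligase, each with a no-ATP control.
2. Tell the facility to omit DTT, which cleaves thioesters, and iodoacetamide, whose double adduct mimics diglycine.
3. Digest overnight with trypsin in 50 mM ammonium bicarbonate.
4. Search for 114.0429 Da on cysteine, serine, threonine and lysine. Require accurate mass, site-localising fragments and absence without ATP.

Heat and long alkaline incubations still cause losses, so denature weaker preparations in SDS at room temperature. If only the standards yield sites, consider Arg-C Ultra and Lys-C for 3 hours at pH 5 and 37 °C, checking recovery on the standards first.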